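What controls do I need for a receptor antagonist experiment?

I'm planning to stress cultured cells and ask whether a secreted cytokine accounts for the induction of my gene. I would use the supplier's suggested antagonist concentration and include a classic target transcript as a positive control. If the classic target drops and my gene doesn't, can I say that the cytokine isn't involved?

No. First show that the antagonist can stop the cytokine from inducing your particular gene.

Transcripts can disagree badly. With IL-1β added to primary human proximal tubular cells, anakinra can remove around 90% of IL-1β mRNA and barely touch Fas, probably because leftover signaling is enough for the far more sensitive Fas. Your system may or may not behave that way, so test it.

Measure your gene with vehicle, antagonist only, recombinant cytokine only, and the combination. The cytokine dose must induce it fully and cover the exposure during stress, which can exceed what the supernatant suggests.

If the combination is close to baseline, an unaffected stress response argues that the receptor is dispensable. Otherwise, find your gene's responsive range with cytokine dilutions and retry with higher antagonist doses that the cells tolerate, though success isn't assured.

To address the cytokine itself, knock it down as completely as possible and include a rescue. Leave "not involved" out of your write-up if the classic target is your only support.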